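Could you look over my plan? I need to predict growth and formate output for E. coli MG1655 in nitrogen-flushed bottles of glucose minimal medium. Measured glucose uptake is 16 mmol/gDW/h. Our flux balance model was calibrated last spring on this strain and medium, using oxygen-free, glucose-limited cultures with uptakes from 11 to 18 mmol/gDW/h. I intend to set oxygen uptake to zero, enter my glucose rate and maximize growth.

Go ahead as planned. ATP maintenance needs replacing when it was fitted aerobically and is then applied to fermentation. In E. coli, the total is about 70 mmol/gDW/h in fast aerobic growth, but about 20 anaerobically, almost regardless of growth rate. Your calibration was already anaerobic, used the same strain and medium, and covers your uptake rate, so keep its parameters. Close oxygen, fix glucose uptake at 16 and solve. Maintenance findings differ among labs, so compare the predicted formate rate with a measurement from your bottles.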